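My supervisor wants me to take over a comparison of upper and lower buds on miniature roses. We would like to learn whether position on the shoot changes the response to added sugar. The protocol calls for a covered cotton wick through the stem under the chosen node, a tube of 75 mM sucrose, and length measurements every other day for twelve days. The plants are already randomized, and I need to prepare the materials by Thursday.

Is there any reason to change the feeding route? Wicks become unreliable with concentrated sugar, at around 300 mM and above, because it can crystallize on the cotton despite a cover. For such a dose I would immerse a cut leaf rachis instead. Ours is 75 mM, comfortably inside the range of up to 200 mM that suits wicks. I will follow the protocol as written.

That means dissolving 25.7 g of sucrose per liter, making a 0.5 mm hole roughly 5 mm under each chosen node, and drawing the cotton through. I will keep the tubes topped up and glance at the wicks while refilling, since the exact limit probably depends on humidity and sealing.

Both bud positions need plants given 75 mM mannitol by wick, to account for the wound and the osmotic effect. A few more will get benzylaminopurine, to show whether buds at each height are capable of growing. Then I can compare the response to sucrose between positions, each against its own control.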